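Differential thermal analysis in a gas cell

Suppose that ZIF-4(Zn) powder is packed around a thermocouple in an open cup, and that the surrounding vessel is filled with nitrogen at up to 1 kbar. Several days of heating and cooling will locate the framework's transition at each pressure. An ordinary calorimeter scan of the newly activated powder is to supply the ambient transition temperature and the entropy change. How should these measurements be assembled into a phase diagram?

ZIF-4(Zn) leaves such runs lastingly altered. Its transition sits about 50 K higher, probably through nitrogen retention, most of its signal is gone, and prolonged exposure converts some to a dense polymorph. Repeat ambient calorimetry and diffraction afterward, comparing both with initial measurements. Fit dT/dp to pressurized points alone. Divide the recovered powder's entropy change by its transforming mass fraction, estimated by diffraction; any uncounted inactive material makes this a lower bound. Draw the diagram for the exposed solid, and tabulate the fresh values separately.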